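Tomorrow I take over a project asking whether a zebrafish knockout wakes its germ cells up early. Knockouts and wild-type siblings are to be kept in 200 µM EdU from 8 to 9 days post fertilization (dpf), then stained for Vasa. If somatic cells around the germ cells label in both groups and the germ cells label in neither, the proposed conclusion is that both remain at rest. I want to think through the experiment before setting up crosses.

I couldn't draw that conclusion. This kind of soak can leave dividing germ cells unmarked in larval zebrafish even when their somatic neighbors label strongly, so an early start in the knockout could be invisible.

Not every lab sees the same thing, so I need my own test on germ cells that are multiplying. I'll expose about ten wild types from 10 to 11 dpf, with vehicle controls, stain for EdU, Vasa and phospho-histone H3 (pHH3), and confirm growth by counting germ cells in untreated siblings at 10 and 12 dpf. If germ cells label reliably, EdU can stay, at a lower exposure if it reduces their pHH3 or numbers.

Otherwise I'll stain unexposed fish for Vasa and pHH3, amplify with tyramide, and score nucleus-wide signal against a no-primary control. Age matching is crucial, because the wild-type percentage can climb steeply between 8 and 10 dpf and a mismatch could mimic an early start. I'll call the knockout early only if its pHH3 index and whole-gonad counts rise ahead of its siblings' across 8, 10, 12 and 14 dpf.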